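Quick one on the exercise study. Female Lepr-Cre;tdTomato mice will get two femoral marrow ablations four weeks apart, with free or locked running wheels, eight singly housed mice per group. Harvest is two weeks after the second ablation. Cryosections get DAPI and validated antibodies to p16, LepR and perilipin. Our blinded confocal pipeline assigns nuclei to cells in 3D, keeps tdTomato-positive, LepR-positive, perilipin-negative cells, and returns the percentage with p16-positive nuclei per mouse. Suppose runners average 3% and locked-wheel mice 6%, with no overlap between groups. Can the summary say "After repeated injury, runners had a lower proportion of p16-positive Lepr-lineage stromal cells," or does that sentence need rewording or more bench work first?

Your pipeline returns the share of tdTomato-positive, LepR-positive, perilipin-negative cells with nuclear p16, which is very close to what your sentence claims. The first possible gap is cell identity. Lepr-Cre also marks descendants such as adipocytes and osteoblasts, so a shift in differentiation with running could alter a percentage based on tdTomato alone. Requiring current LepR and excluding perilipin largely removes that mixture, leaving a population reasonably called Lepr-lineage stromal cells.

The next is whether the p16 belongs to those cells. Marrow is crowded, and stromal processes wrap around blood cells that can themselves express p16. That would matter in flat projections, but you assign nuclei in 3D, with validated antibodies and blinding. Occasional misassignment is unlikely to manufacture a twofold difference.

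A proportion could also fall because p16-negative cells multiplied, with no loss of positive ones, and p16 alone does not establish senescence. These points would undermine a claim that running clears senescent cells. You say only that the proportion of p16-positive cells was lower, which holds either way. Likewise, "after repeated injury" describes when you looked, without claiming that injury caused the p16 expression or that the effect requires two ablations, so it needs no uninjured group.

Finally, the comparison is made at the right level. Each singly housed mouse supplies one value, locked wheels control for the presence of a wheel, and surgery and harvest timing match. Differences in running distance or counting noise would add scatter, yet eight against eight with no overlap would be very hard to get by chance.

Yes, if the results come out that way, use the sentence as written. I am confident it describes what you measured, and it needs no further bench work.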